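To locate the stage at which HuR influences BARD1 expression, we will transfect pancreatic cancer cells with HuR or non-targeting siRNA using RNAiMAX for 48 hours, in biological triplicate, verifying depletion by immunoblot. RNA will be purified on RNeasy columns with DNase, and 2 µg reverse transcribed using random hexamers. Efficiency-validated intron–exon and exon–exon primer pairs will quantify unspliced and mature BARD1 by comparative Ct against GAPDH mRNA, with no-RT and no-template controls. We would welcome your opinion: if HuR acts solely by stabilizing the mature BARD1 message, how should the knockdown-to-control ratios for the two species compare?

Unspliced RNA reflects transcription and splicing, whereas mature RNA also reflects message decay. A misleading result with clean controls would therefore most plausibly come from the shared denominator, since neither the immunoblot nor the PCR blanks show whether GAPDH changed. A twofold GAPDH shift would move both ratios twofold in the opposite direction and could mimic a transcriptional effect. Such a large shift is unlikely after this knockdown, would show in raw Ct values at equal RNA input, and would cancel when the two species are compared.

The other candidate is a false unspliced signal. Genomic DNA could mask a change in this scarce species, but DNase and the no-RT controls address that directly. Whole-cell RNeasy extraction recovers nuclear RNA, random hexamers copy it without needing a poly(A) tail, and any consistent recovery difference cancels between knockdown and control.

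If HuR solely stabilizes mature BARD1, the unspliced ratio should stay near one while the mature ratio falls below one. Near steady state, the mature ratio approximates the ratio of half-lives, so halving the half-life would give about 0.5 against 1.0. That pattern would support action after transcription, and a decay time course would confirm stabilization specifically.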